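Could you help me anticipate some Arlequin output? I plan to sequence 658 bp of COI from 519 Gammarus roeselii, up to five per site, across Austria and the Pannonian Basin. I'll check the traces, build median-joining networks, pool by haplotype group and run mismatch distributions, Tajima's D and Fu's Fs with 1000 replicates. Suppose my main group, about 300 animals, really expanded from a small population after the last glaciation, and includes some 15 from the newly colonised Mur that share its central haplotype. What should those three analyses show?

If I imagine getting a misleading result despite clean traces, the first step I would revisit is pooling, since no sequence check can see it. The Mur animals owe their uniformity to a recent founding event, and they inflate the central haplotype. But they are only 15 of 300. Pairs within the Mur make up about 0.2% of all comparisons, and adding these animals lowers the mean pairwise difference by roughly 5% while adding no variable sites. That nudges the statistics without creating or erasing an expansion. They would need to be a large share of the group to matter, and a rerun without them should look almost identical.

Population structure among the other sites could also distort things, but taking at most five animals from each of many sites limits local overrepresentation, and separating haplotype groups keeps deep splits from adding a second peak.

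The other way I could go wrong is by expecting too broad a mismatch curve. At a rough conventional divergence rate of 2% per million years, 658 bp accumulates only about 0.2 differences per pair in 15,000 years. Faster short-term rates and surviving ancestral variation might raise that to one or two. A curve pressed against zero is therefore compatible with postglacial growth, although any date from it will be loose.

I expect the ordinary expansion signature, with a star-like network whose common central haplotype includes the Mur animals. The mismatch distribution should be unimodal, peaking at about zero to two differences, with a small tau and probably nonsignificant sum of squared deviations and raggedness, meaning that sudden expansion is not rejected. Tajima's D should be negative, roughly −1.5 to −2.5, and probably significant. Fu's Fs should be strongly negative, plausibly below −10, and significant at its usual threshold of P < 0.02.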